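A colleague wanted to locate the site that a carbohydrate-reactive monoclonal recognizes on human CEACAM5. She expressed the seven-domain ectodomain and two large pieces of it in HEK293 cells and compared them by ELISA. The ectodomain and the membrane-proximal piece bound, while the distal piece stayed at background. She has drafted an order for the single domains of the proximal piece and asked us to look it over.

The order should cover all seven domains. An antibody can miss a large fragment yet bind strongly to a domain inside it, even when both come from the same cells. This has been seen with few antibodies, but following only the positive piece risks discarding the right domain.

Titrate the domains beside both pieces and the ectodomain, keeping the antibody's native isotype and including preferably two control antibodies per domain. Check glycan dependence against mock-incubated, PNGase F-treated and denatured, reduced antigen.

In each domain that binds, remove every N-linked site individually, including those carrying complex glycans. Divide each mutant's area under the titration curve by the wild-type area. Ratios clearly below one mark candidate contacts.

Her positive piece also needs scrutiny, because a fragment can offer glycans that the antibody does not need on the whole protein. She should repeat the candidate knockouts, singly and together, in the ectodomain and test a version lacking the region. Unchanged binding would mean that the fragment result may be incidental or that other sites compensate.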